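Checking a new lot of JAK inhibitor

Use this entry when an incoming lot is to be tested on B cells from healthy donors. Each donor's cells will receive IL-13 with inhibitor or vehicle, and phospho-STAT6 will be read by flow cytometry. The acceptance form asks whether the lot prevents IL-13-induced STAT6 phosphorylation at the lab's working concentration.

Measure phospho-STAT6 alone. It needs a CD23 cross-check when used to predict later responses, but here phosphorylation is itself the endpoint.

1. Pretreat matched aliquots with inhibitor or vehicle, so that each donor serves as their own control.
2. Add 20 ng/mL IL-13, leaving some cells unstimulated to define background.
3. Fix at 30 minutes and stain, to capture the early signal.
4. Confirm that vehicle-treated cells respond, since otherwise inhibition cannot be judged.
5. Accept the lot if it holds phospho-STAT6 at background, because that answers the form's question.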